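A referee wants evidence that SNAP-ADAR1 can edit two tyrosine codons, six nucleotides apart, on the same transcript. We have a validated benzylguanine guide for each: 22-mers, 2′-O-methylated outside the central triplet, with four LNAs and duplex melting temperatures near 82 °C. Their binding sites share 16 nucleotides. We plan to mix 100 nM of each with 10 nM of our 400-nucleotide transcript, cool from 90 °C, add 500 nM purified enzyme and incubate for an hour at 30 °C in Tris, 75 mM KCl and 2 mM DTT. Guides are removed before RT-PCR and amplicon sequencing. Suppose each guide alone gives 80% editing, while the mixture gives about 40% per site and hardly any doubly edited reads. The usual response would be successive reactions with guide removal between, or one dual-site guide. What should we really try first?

With 16 nucleotides shared, the two guides cannot both bind fully to one transcript. Cooling should divide the RNA between them, and 80% editing of each half gives the observed 40% per site. The neighboring codon lies inside each duplex, but opposite 2′-O-methyl residues that suppress editing.

Enzyme shortage is unlikely, since 500 nM exceeds the 200 nM of total guide. Selective loss of doubly edited molecules during readout is also unlikely, because the guides are removed and the single edits already account for the expected yield. PCR template switching would tend to create double reads, so their scarcity is reassuring.

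A simpler fix would be to let the guides trade places. Each has six unshared nucleotides from which to invade, but the mixture already allowed an hour for that with little result, as is plausible for such stable duplexes at 30 °C. Editing should further favor the resident guide, assuming the usual cytidine opposite the target, because an A:C mismatch becomes an I:C pair. Reheating would release the guides, but it would also denature the attached enzyme, and edited RNA could preferentially recapture its original guide.

Removing the first guide avoids that competition. The second then meets an inosine where it expects adenosine, but one weakened pair should be tolerable in a duplex melting near 82 °C. The inosine is chemically stable and lies outside the second target triplet. A dual-site guide might also work, but it needs synthesis and validation, whereas the referee asks only for both edits on one molecule.

Successive reactions with the existing guides are therefore the right first experiment. Purify the RNA after the first guide removal, so that no guide, enzyme or removal reagent carries over, then anneal the second guide and add fresh enzyme. Independent rounds at 80% would give about 64% doubly edited reads. That figure is an estimate, but confidence is high that the yield will be enough to answer the referee.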